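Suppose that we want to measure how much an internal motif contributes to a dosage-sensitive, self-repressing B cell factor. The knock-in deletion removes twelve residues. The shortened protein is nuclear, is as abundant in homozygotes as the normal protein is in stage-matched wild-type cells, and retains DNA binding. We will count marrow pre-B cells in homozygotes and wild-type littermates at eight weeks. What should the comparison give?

Altering a self-regulating molecule raises the possibility of oversupply, which can disguise how it ordinarily behaves. In amoebae, for example, overexpression makes a fleeting centrosomal protein look like a permanent resident. Some transcription factor deletions increase protein two- to threefold, probably through lost autorepression, and the surplus partly rescues homozygotes. Those alleles call for deletion-over-null mice, with the comparison chosen by protein level.

Such rescue requires extra protein, and these homozygotes have none. They already test the altered factor at normal dosage. The size of the defect cannot be predicted, but whether large or small, it should fairly reflect the motif's contribution to pre-B cell numbers. Intercross the heterozygotes, compare homozygotes with their wild-type littermates, and report the difference as measured.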